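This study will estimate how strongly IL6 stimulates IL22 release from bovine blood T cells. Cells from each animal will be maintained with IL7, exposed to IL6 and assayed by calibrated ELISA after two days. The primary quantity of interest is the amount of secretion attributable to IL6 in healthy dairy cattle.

Each animal's washed cells will receive neither cytokine, each singly or both. Using IL22 per viable cell, we will compare (both − IL7) with (IL6 − neither).

An IL7-only control is insufficient because, in mouse EL4 cells, IL7 amplifies IL6-induced secretion without triggering any itself, and so escapes baseline correction. This may or may not apply to cattle.

If cultures remain healthy, equal effects will justify ordinary per-cell subtraction at this dose, while unequal effects will be presented separately. If survival requires IL7, we will retain it and report an estimate conditional on IL7.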